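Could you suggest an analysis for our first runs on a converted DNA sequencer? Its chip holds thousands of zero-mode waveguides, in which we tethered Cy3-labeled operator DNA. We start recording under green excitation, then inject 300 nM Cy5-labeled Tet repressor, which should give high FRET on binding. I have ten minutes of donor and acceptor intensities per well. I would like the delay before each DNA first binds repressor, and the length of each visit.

Build your event calls around the donor drop. After injection, repressor can stick to the waveguide surfaces and raise the acceptor signal, even with only the green laser on. FRET efficiency then climbs although the donor has not changed, so an efficiency cutoff would report early arrivals and fuse separate visits.

1. Correct for background and bleed-through. Remove stretches where the donor falls to background, since blinks and bleaching can imitate binding.
2. For each well, take the median of the upper donor plateau as its unbound intensity, D0. Your pre-injection frames help identify it.
3. From acceptor A and donor D, compute M = A × (D − D0)² in every frame. Stuck repressor leaves the squared term near zero.
4. Give each trace its own threshold, starting at one eighth to one quarter of its bound M level and above baseline noise. Read delays and visit lengths from the crossings.

Error rates for this score have not been measured, so confirm that events start and end with opposing steps in the two channels. A nonbinding operator with 300 nM labeled repressor should give essentially no events.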